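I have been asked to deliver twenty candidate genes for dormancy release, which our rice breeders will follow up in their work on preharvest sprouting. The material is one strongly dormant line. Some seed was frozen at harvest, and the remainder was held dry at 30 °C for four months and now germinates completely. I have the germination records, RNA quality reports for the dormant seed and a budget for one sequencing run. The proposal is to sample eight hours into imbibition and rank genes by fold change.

The ranking will only be useful if I can tell loss of dormancy from the wear of storage. My quality reports cover just the dormant seed. Months of dry warmth can lower the RNA Integrity Number (RIN) by roughly two units without reducing germination, and I cannot count on imbibition to reverse that. RNA quality would then split along exactly the contrast I am ranking.

1. I will forecast 8 to 9 for dormant seed and 6 to 7 for stored seed, then pilot both. The expectation comes from one red rice genotype under one regime, and our line may differ.
2. I will get the facility's agreement to take values near 6, using a single library method suited to them. Its routine limit of 7 could leave me with nothing to compare.
3. I will extract the lots in the same sessions. If stored replicates are evenly lower and controls are sound, I will proceed. I will troubleshoot only if controls drop too, replicates jump around or values fall well short of 6.
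4. I will add several days of imbibition, too cold for germination, for both lots. This matters most, since I have only one run. Using RIN as a covariate could cancel the very genes the breeders want, whereas a second low-RIN group lets me see whether poor integrity alone produces the divergence.
5. Before ranking, I will compare numbers of expressed genes, the most abundant transcripts and clustering. If the first two are stable and only briefly imbibed stored seed stands far apart, degradation is probably not driving the pattern. If both stored groups shift together, I cannot separate the explanations. Individual transcripts could be biased either way.
6. I will flag elevated fermentation and respiration genes, because they may reflect recovery from storage. A large fold change alone will not earn them a place among the twenty.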